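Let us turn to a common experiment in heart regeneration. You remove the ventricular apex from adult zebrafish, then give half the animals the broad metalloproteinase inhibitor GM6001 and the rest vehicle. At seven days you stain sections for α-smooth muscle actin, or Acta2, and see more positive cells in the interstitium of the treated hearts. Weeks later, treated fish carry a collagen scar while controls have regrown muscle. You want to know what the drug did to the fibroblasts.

Your training in mammalian pathology says that they became myofibroblasts. In the resected fish heart, however, Acta2 misleads you twice. Fibroblasts normally become more numerous and switch on postnb and fn1a/b with no detectable rise in acta2, so the stain misses real activation. And the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter, so you could credit essentially the whole increase to the wrong cell type.

The decisive step is therefore to identify fibroblasts independently. Use a col1a2 or tcf21 reporter, remembering that tcf21 also marks epicardium, and co-stain for Acta2 and nuclei. Include an endothelial marker such as fli1a, because endocardium also transcribes col1a2 and pdgfra. Endothelial cells form nearly half the uninjured ventricle, while epicardium and fibroblasts form only one or two percent.

Collect uninjured hearts, plus vehicle and treated hearts at three and seven days. Check that vascular smooth muscle has stained, then exclude vessel-associated cells. Score about 650 cells per heart as reporter-only, Acta2-only, double-positive or negative. Divide the double-positives by all Acta2+ cells to get the fibroblast share. Expect almost zero, but trust your counts. Since reporters can miss cells, confirm absent overlap with a second marker or lineage tracing.

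Now measure activation itself, from fibroblast abundance and from postnb and fn1a/b within fibroblasts.

If you have only the stain, write "more interstitial Acta2+ cells of undetermined identity", and explain that such cells lack a fibroblast reporter in this model and do not demonstrate activation. Even "myofibroblast-like" claims too much, as does any suggestion that they contract or build the scar. An endocardial origin is plausible but unproven.

The evidence is narrow, resting on expression data, one reporter and one nonspecific drug, with co-staining only through the first week. Retest the overlap for cryoinjury, later stages or other regeneration failures. Fibroblasts may still contribute to scar without Acta2, and the marker remains useful in adult mammalian hearts.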